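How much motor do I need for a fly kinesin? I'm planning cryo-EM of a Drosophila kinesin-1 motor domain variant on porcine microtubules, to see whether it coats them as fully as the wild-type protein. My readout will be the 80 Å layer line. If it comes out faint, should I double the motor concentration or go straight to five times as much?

First sum the segments you have, after aligning them and dropping broken microtubules. Compare density outside the wall against equal-sized sums of wild-type decorated and bare microtubules, imaged similarly. The line reports order too, so faintness needn't mean empty sites. Human kinesin N255K gives a weak line yet appears about as coated as wild type. That's a qualitative observation, and whether your variant behaves likewise is open. Also confirm microtubule-dependent pelleting in your buffer and nucleotide. If your sum resembles wild type, leave the concentration alone.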